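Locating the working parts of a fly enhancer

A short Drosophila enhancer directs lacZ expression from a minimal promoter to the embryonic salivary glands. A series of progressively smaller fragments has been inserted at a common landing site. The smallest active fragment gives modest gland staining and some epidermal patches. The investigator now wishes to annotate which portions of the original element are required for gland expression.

Sufficiency belongs to a fragment in a particular context. A core that is active after its flanks are cut away may be entirely inactive when those flanks are replaced, because the two operations leave different junctions and distances. Moreover, an isolated core can reach the target tissue through a general activity that is regulated differently in the complete element. Epidermal staining is a warning of this possibility. The trimming series therefore cannot justify annotating the flanks as dispensable.

The analysis begins by selecting a parent fragment, the shortest that retains gland specificity, with some margin beyond the conserved block. Every truncation is scored for glands and other tissues separately. Those with weakened or expanded expression are also tested in the opposite orientation.

The decisive step is to alter the parent's flanks in two ways. Each flank is deleted singly and both are deleted together. The same intervals are then substituted base for base, preserving length. If both kinds of edit leave strength and pattern intact, the flanks are dispensable under those conditions. If only deletion permits expression, the core's activity depends on its surroundings.

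Such a disagreement requires confirmation. A replacement might introduce a repressor site, although this is less likely when two nonoverlapping replacements each extinguish staining. The investigator should use a second, unrelated replacement and make intermediate native truncations, which can be silent even when a shorter piece is active. Several independent marker-positive lines are stained together with the parent.

Finally, the core is divided and mutated in blocks to reveal activating and dampening regions. Informative changes are repeated in the parent, and each annotation names the construct tested.

Evidence for this behavior is sparse, and its frequency and relevance to endogenous loci are unsettled. Concern is probably smaller when a core matches its parent in both intensity and specificity.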